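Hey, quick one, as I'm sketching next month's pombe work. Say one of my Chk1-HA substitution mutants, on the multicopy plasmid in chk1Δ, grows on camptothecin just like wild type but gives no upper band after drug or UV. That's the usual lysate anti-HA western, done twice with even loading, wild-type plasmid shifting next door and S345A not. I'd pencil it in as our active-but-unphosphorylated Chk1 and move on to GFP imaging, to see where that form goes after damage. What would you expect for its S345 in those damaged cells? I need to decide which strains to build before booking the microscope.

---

Could the blot simply have failed? I doubt it. You saw the same result twice, with two kinds of damage, even loading and both controls behaving.

But what does the upper band measure? It measures altered migration. In wild type Chk1, that change depends on S345 phosphorylation, which makes it a handy proxy. Must the link survive another substitution? No. Phosphate adds very little mass, and a shift depends on how the modified protein binds SDS and moves through the gel. A substitution could change that behaviour, or prevent further modifications, while leaving S345 phosphorylation intact. Your S345A control shows that losing the site removes the band. It doesn't show that losing the band means an empty site.

What does the growth tell me? Phosphorylation of S345 by Rad3 is normally needed for Chk1 to protect against damage. Full camptothecin resistance therefore suggests that the site is still being used.

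Could it be a real bypass? Possibly, but strongly constitutive Chk1 should delay mitosis and elongate undamaged cells, and you mention nothing like that. Could copy number explain it? That is more plausible. With excess protein, a phosphorylated fraction too small to see might provide enough activity. But that would still be phosphorylated Chk1 doing the work.

So I expect S345 is still phosphorylated in your damaged cells, at least on some molecules. I'm moderately confident, and I wouldn't label the GFP signal as an unphosphorylated form yet.

I'd build your mutant and a version also carrying S345A, both integrated at the chk1 locus, and compare their camptothecin resistance with matched wild type and S345A strains. If your mutant stays resistant and the double becomes sensitive, it still needs the site. I'd also probe HA immunoprecipitates with a phospho-S345 antibody that passes your wild type and S345A controls. Hold the microscope booking until those results are in.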